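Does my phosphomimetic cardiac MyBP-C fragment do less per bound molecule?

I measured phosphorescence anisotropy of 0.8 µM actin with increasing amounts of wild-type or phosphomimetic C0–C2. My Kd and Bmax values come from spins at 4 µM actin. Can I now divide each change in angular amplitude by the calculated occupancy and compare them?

You could mistake fewer bound molecules for weaker ones. Those constants may fail at lower actin for one construct while holding for the other, even after depletion correction. Overstating occupancy twofold halves the apparent effect per molecule.

Spin both fragments with 0.8 µM actin in five times your usual volume, matching the anisotropy label, phalloidin, buffer and temperature. Span the whole titration, then plot amplitude against measured fragment bound per protomer. How often constants fail this way is unknown, so check each calculated curve against those pellets.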